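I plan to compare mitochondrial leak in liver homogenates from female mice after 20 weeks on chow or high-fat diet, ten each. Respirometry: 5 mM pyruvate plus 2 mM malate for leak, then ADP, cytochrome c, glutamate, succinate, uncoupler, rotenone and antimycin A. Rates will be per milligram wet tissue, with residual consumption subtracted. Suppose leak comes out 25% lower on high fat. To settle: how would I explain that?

Leak per milligram reflects both how much mitochondrial material the tissue contains and how fast that material respires without ADP. Could content alone differ by 25%? After 20 weeks of high fat, it could. Lipid rising from roughly 5% to 20% of liver weight would dilute everything else by about 16%, and mitochondrial abundance may also change. Females often develop milder steatosis, but any dilution affects only the high-fat group and pushes in the observed direction.

The titration helps separate these possibilities. Divide leak by the ADP-stimulated rate on pyruvate and malate, and also by uncoupled capacity. Save homogenate for citrate synthase and triglyceride. If all states fall by about 25% and leak per citrate synthase is unchanged, there is less mitochondrial material per milligram. If leak falls relative to both capacity and citrate synthase, lower intrinsic leak is supported, although proving lower proton conductance requires membrane potential measurements.

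For now, I would report lower leak respiration per wet weight, possibly from lipid dilution or reduced mitochondrial content, and would not claim tighter coupling.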